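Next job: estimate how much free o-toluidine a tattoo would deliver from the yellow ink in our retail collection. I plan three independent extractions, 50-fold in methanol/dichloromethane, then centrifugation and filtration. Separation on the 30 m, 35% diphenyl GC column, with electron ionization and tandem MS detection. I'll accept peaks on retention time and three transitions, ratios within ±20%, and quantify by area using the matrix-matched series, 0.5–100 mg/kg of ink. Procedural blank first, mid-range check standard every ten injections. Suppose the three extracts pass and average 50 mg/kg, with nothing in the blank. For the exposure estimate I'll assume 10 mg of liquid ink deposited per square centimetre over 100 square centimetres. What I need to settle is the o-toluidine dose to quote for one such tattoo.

The dose scales directly with the measured concentration, so first consider whether 50 mg/kg could really be another ink ingredient under the same peak. To distort the figure appreciably, it would have to elute at the o-toluidine retention time, give all three transitions in nearly the same proportions, and supply a large share of the signal. An unrelated solvent, preservative or binder component is very unlikely to do all of that, and a substantial contribution to just one transition would push the ratios out of tolerance.

The closest candidates are isomers such as m- and p-toluidine, whose spectra are similar and whose exclusion rests on retention time. They elute nearby, but a 35% diphenyl column is a standard choice for aromatic amines, and a sizeable isomer contribution would ordinarily show as a shifted peak or a shoulder. All three extracts meet the identification criteria. o-Toluidine is also a chemically expected impurity, since some yellow azo pigments are made from an o-toluidine-derived coupling component. There is no good reason to discount the identification.

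The value sits in the middle of the matrix-matched range, far above the lowest standard, and the blank is clean. The calibration is already expressed per kilogram of ink, so the 50-fold dilution must not be applied again. The deposition assumption refers to liquid ink, so no dry-weight correction is needed either.

Ink deposited is 10 mg/cm² × 100 cm² = 1,000 mg, or 1 g. A concentration of 50 mg/kg equals 50 μg/g, giving 0.5 μg of o-toluidine per square centimetre. The ink is placed in the dermis, so no skin penetration factor applies.

Quote about 50 μg (0.05 mg) of free o-toluidine for one such tattoo, on the stated assumption of 1 g of ink deposited.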